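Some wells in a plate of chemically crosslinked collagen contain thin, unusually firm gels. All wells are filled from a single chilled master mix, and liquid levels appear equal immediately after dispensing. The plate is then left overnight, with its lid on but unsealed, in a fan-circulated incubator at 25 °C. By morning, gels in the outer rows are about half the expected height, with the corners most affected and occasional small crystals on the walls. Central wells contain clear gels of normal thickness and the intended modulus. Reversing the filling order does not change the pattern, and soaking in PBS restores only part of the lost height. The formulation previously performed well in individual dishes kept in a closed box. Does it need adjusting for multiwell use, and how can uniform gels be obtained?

The formulation should not need adjusting, because the outer wells are drying out. Corner losses and salt crystals are typical of evaporation, and the normal central wells show that the chemistry works. Water loss concentrates the collagen while it crosslinks, locking in a dense network that PBS cannot fully reswell.

For the next plate, recreate the closed box:

- Seal the wells with adhesive plate film straight after dispensing, pressing firmly around the edges, and replace the lid.
- Put the plate in an airtight box with wet paper towels, equilibrated at 25 °C and placed away from the fan.
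- Fill unused wells, and any spaces between wells, with sterile water or PBS.
- Cover the gels with PBS once curing is complete, since adding it early can dilute the crosslinker.

To confirm the fix, weigh the sealed plate before and after incubation, aiming to lose no more than about 1 to 2% of the liquid mass. Then compare height and modulus in corner and central wells. You can try this overnight with water first to save collagen.

If an edge effect persists, fill the perimeter with PBS and cast only in the inner wells. Discard the thin gels you already have, since their collagen concentration and pore structure will differ even after soaking.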